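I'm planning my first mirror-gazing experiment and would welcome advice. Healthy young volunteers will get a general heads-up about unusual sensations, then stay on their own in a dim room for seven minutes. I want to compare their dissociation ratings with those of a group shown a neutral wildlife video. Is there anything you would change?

Yes, change the video. Shown that way, it pushes up depersonalization/derealization in people with average or high trait dissociation, and absorption regardless of trait level, so it can hide what your mirror does. Factual reading has no detectable effect of raising depersonalization/derealization. It does make average and high dissociators more absorbed, so score the two outcomes separately, before and after, in both groups, and take trait scores on an earlier day. Give your controls a magazine article for the same seven minutes in the same dim room.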